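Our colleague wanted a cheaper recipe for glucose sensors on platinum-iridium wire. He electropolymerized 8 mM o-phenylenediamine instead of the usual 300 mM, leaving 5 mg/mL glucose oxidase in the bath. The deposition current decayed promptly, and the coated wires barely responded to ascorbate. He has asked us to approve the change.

Return to 300 mM monomer and try 1 mg/mL enzyme instead, which often costs no sensitivity. Dilute monomer can seal perfectly well while trapping little active enzyme, whatever the enzyme-to-monomer ratio, so his checks could miss a sensitivity loss of tens of times. Results vary between laboratories, so he should calibrate glucose on several wires from each recipe, including undiluted controls. He should then divide the current for 1 mM ascorbate by that for 1 mM glucose, and we should approve the recipe with the lowest ratio.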